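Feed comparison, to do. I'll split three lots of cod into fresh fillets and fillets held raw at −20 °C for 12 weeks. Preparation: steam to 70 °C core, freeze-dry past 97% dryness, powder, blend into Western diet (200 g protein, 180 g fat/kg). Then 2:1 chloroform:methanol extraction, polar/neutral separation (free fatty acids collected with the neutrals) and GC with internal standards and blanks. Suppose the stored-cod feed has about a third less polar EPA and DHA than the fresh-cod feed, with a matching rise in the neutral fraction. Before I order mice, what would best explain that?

Free fatty acids run with the neutrals, and the neutral gain matches the polar loss, so EPA and DHA have changed lipid class. Cod muscle lipid is mostly phospholipid, and its phospholipases keep working slowly in raw fillets at −20 °C. Twelve weeks is ample for this much hydrolysis.

Could steaming have oxidised them instead? Both feeds get the same mild cooking, and oxidation would lower total EPA and DHA, whereas the totals here match.

The best explanation is enzymatic phospholipid hydrolysis during frozen storage. The mice would get about the same EPA and DHA from either feed, with more as free fatty acids from stored cod.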